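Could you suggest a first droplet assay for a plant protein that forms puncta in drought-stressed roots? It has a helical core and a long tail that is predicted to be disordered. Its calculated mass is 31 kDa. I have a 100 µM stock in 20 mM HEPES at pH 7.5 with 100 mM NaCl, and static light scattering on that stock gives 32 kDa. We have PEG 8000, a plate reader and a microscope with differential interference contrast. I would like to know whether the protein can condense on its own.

Droplets appear in these assays when many weak contacts, often between flexible regions, draw protein into a dense phase. PEG encourages this by crowding the solution.

The test can mislead when a protein purifies as stable rings, barrels or filaments. Assembly may tie up the flexible regions, so that PEG merely clumps the particles. Such proteins need to be taken apart first, with just enough urea to release folded subunits. Your stock, however, measures 32 kDa against a calculated 31 kDa, so it is already monomeric. Urea would have nothing to dissociate and would weaken the contacts you want to detect. Use the protein as purified.

1. Prepare 20% (w/v) PEG 8000 in your stock buffer, including its 100 mM NaCl.
2. Dilute the protein in stock buffer to 4, 10, 20, 50 and 100 µM. Mix each with an equal volume of PEG solution, giving 2 to 50 µM protein in 10% PEG.
3. Include protein without PEG and a PEG blank without protein.
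4. Keep the samples at room temperature and read turbidity at 350 nm after five minutes.
5. Image them at fifteen minutes. Aggregates also scatter light, so let the microscope decide whether a cloudy sample contains round droplets or irregular clumps.
6. Repeat the series at several salt concentrations, such as 25, 100 and 300 mM NaCl, to locate the boundary.
7. Look for fusion, wetting of the glass or recovery after photobleaching before calling any droplets liquid.

If you see only clumps or clear solution, report that the protein did not form droplets under those conditions. If you see droplets, you have shown that it can condense under crowding. The nature of the root puncta will still need testing in cells.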